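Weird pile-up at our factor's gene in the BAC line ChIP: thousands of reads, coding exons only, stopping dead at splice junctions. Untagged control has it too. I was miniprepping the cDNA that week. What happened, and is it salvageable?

Your cDNA plasmid almost certainly got into the samples. Genomic fragments would run into introns, so coverage ending at splice junctions means a spliced template, and the missing UTRs point to an ORF clone. Its presence in the untagged control suggests a shared reagent, pipette or bench. To confirm, look for reads joining exons, and align unmapped reads to the plasmid. Vector-to-insert junctions are decisive, whereas some backbone could come from the BAC.

The data are very likely usable outside that gene and the surrounding BAC interval. I'd proceed like this:

1. Realign with the plasmid added to the reference, and mask the gene in all samples. Check its pseudogenes, close paralogues and any genomic matches to vector parts, since those can gain false peaks.
2. Call peaks again and check usable depth, known targets and motif enrichment. Losing thousands of reads from millions costs you almost nothing.
3. Set aside peaks across the whole BAC interval, including flanking genes, because extra copies can mimic enrichment against an untagged control. Use the BAC line's own input, but don't count on it to remove them all. Restore a peak only with independent support, such as a strong match to the factor's motif at a distinct summit.
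4. Find the entry point by PCR across an exon junction on leftover chromatin, input, ChIP DNA, buffers and water. If the ChIP DNA is clean, you can simply remake the libraries. Otherwise, repeat from clean chromatin, but only if you need that locus.
5. Before the next run, replace open reagents, clean the bench and pipette exteriors with fresh 10% bleach followed by water, and use filter tips. Ethanol won't destroy DNA. Keep minipreps in a separate area with separate pipettes, and carry a blank through library prep.

If you're interested in autoregulation, you can still do ChIP-qPCR with promoter or intron primers that can't amplify the plasmid, expressed as percent of matched input. Warn anyone who made libraries nearby that week, too, as in RNA-seq this would pass for real expression.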